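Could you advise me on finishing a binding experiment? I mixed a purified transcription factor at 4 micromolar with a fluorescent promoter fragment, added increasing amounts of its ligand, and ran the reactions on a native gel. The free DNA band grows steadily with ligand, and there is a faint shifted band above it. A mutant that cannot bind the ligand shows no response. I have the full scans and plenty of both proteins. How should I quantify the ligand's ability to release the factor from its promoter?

First establish where the extra free DNA comes from. Protein and DNA can precipitate together nonspecifically, and a ligand that prevents this will brighten the free band while barely changing promoter affinity. Your mutant cannot exclude that, because solubilization and release both require ligand binding.

1. Titrate the protein against the promoter and an unrelated fragment of similar length. Suspect aggregation if both vanish or lodge in the wells without giving discrete bands.

2. Account for all the probe, which is the step that matters most. With equal input, measure free DNA (F), discrete complex (C), well signal (W) and smear (S). Divide each by the total signal in the DNA-only lane, then calculate missing = 1 − F − C − W − S. Dividing by each lane's own total would hide lost precipitate.

3. Follow these fractions across the ligand series. If C falls as F rises, release is plausible. If C holds steady while W or the missing fraction falls, suspect solubilization.

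4. Prepare protein alone and protein with DNA, each with and without ligand, and repeat with the mutant. Look for cloudiness and pellets. Compare the signal in the liquid before and after centrifugation too, since dilute aggregates can be invisible.

5. Spin out precipitate and measure affinity in solution, for example by microscale thermophoresis. Run full titrations with no ligand, saturating ligand and a nonbinding analogue. If spinning removes much material, your nominal concentrations are wrong, so use less protein or adjust salt or detergent and repeat.

6. Divide Kd with ligand by Kd without it. Report weakened binding only if the change clearly exceeds both replicate uncertainty and the analogue's effect.

There is little evidence on how common this artifact is, so let these checks decide for your protein. Even if affinity is unchanged, the ligand could still regulate it in cells through other sites or partner proteins.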